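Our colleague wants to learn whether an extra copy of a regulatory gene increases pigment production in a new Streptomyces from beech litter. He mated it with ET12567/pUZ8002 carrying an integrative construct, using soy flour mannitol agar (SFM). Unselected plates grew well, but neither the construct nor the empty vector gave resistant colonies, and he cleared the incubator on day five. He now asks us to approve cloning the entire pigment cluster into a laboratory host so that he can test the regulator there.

Moving the cluster is premature, because he has not shown that the native strain resists conjugation. Healthy growth on SFM is compatible with complete mating failure, and changing the agar alone can rescue transfer. How often this happens is unknown, but checking costs far less than the proposed cloning.

He should repeat the mating on SFM and casein starch agar together, adding 10 mM MgCl₂ to each. The second medium needs 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7. On both, he should compare his donor with methylating S17-1, which can improve recovery by more than an order of magnitude in a permissive recipient.

Five days was also too short. He should allow at least ten and save any shiny colonies lacking spores, which may look normal once restreaked on selective agar without added magnesium or calcium.

If plasmid-free donor controls stay clear, and PCR shows both junctions and no empty attachment site, he can compare pigment directly between regulator and empty-vector clones.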